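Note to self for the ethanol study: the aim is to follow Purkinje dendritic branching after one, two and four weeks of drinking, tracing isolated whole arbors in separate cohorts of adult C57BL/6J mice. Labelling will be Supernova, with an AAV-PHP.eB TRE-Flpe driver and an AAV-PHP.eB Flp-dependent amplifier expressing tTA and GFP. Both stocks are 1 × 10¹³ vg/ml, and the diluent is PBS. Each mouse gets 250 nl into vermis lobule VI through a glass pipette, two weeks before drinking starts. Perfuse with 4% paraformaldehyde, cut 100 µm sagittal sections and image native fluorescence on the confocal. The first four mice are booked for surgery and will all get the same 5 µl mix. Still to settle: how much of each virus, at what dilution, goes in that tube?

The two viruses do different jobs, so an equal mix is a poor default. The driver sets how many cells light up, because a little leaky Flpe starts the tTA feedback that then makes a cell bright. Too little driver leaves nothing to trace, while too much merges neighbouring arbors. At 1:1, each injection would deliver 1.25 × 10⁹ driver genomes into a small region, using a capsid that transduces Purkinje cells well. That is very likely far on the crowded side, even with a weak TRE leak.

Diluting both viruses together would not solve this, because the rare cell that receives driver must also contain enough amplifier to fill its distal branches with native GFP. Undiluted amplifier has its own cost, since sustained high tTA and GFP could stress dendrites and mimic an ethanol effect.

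That cost can be separated from ethanol by giving water-drinking controls the same virus for the same time. Lowering the amplifier would be a riskier remedy, because its copies are also the targets on which a trace of Flpe must act. Fewer copies could mean that cells never switch on at all. The mix thus has to carry a few Purkinje cells over a starting threshold, and the titres do not say where that threshold lies.

No calculation supplies it. Experiments with this system have found that activation drops sharply as genomes per cell fall, and that Purkinje cells label sparsely at about one driver genome per 30 amplifier genomes. That is some 30 to 300 times more driver than suits the hippocampus, so a forebrain recipe could leave the vermis almost dark.

Dilute the driver 1:10 in PBS. Combine 1 µl of that with 3 µl of undiluted amplifier and 1 µl of PBS, giving 2 × 10¹¹ vg/ml driver and 6 × 10¹² vg/ml amplifier. The cerebellar evidence is limited and preparations vary, so inspect the first mice at three weeks for separable arbors, looking slightly away from the injection centre, before fixing the dose for the cohorts.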